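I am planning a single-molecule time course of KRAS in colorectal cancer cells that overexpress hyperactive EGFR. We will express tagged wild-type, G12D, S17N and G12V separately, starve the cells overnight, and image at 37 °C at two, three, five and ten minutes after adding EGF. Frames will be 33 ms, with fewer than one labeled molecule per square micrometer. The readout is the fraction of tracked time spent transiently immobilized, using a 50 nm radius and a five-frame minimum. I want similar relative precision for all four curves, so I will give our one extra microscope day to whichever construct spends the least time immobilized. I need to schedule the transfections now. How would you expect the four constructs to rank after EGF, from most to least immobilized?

What stops a KRAS molecule for five frames, or 5 × 33 = 165 ms? A freely diffusing one would quickly leave a 50 nm radius, so I am mostly measuring binding to something stationary. GTP-loaded KRAS pauses in effector complexes and nanoclusters, which suggests G12V and G12D first, then wild-type, then S17N.

But does inactive mean unbound? S17N binds nucleotide poorly and acts as a dominant negative by holding the exchange factor SOS in an unproductive complex. SOS is attached through Grb2 to phosphorylated EGFR, which clusters and slows on activation. Wild-type KRAS leaves the catalytic site when GTP binds, whereas S17N tends to stay. It could therefore be substantially immobilized without signaling, although findings on this vary from lab to lab.

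Would starvation remove those docking sites? Probably not entirely with overexpressed, hyperactive EGFR, and adding EGF recruits more SOS anyway. Could S17N outnumber SOS so heavily that most of it stays free? That is my main doubt, since sparse labeling does not guarantee low expression. Very long arrests could also be missed if only complete pauses are counted.

Could wild-type outrank the G12 mutants? It might approach them at two to three minutes, but GAPs can still switch it off, so I expect a decline toward ten minutes. Both mutants resist GAPs, and slower intrinsic hydrolysis gives G12V a slight edge.

Does the lowest curve deserve the extra day? Yes, given similar track yields and cell-to-cell variation, rarer pauses mean poorer relative precision.

So what would I schedule? Averaged over the time course, I expect G12V, G12D, S17N, then wild-type, with the first three possibly close, and I would give the extra day to wild-type. I am moderately confident that it will be lowest, but much less sure of the order above it, where S17N could even lead. I would keep total expression low and matched across constructs.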